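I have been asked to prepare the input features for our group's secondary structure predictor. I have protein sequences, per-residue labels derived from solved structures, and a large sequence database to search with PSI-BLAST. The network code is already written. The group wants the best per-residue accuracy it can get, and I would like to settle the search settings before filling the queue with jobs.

What do I need from a profile? It has to describe each position of my query. The habitual three rounds suit finding remote relatives, but those can differ in local structure, so keeping only the final profile probably weakens my signal. The price could be one or two points of accuracy, and more if I keep iterating.

Above all, then, I must keep round 1, and I will stack round 2 beside it. I'll pass `-num_iterations 2 -save_each_pssm -save_pssm_after_last_round`, export with `-out_ascii_pssm`, and set the hit limit in the thousands. A few trial chains will show whether both files appear. Wherever a search converges early, I'll use its first profile twice.

Each residue gets 40 log-odds values plus its one-hot code. I'll skip the sigmoid because it squeezes strong scores together, though I expect little from that choice.

Other groups' experience is mixed, so I need my own check. On a subset, I'll also build the customary features and compare validation accuracy across several seeds, leaving the test set untouched.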